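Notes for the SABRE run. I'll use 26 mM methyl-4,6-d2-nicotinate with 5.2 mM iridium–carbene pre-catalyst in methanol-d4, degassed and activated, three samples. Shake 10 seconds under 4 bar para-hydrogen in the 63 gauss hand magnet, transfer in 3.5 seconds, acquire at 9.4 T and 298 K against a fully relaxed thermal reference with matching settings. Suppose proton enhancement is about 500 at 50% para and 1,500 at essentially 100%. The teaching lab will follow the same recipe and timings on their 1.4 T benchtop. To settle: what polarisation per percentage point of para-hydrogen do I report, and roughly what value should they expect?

I first need to convert enhancement to absolute polarisation. Thermal proton polarisation at 9.4 T and 298 K is about 0.0032%, so enhancements of 500 and 1,500 correspond to 1.6% and 4.8%. The slope is 3.2 divided by 50, and the line reaches zero at 25% para, as it should for ordinary hydrogen.

Could that slope depend on the spectrometer? Enhancement certainly does, because the thermal reference scales with field. But the polarisation is created in the 63 gauss magnet, before either instrument is involved. What remains is relaxation along the two different transfer paths. The partly deuterated substrate should have proton relaxation times of roughly ten seconds or more, even with catalyst present. Lifetimes of 10 versus 20 seconds throughout the 3.5 second transfer would change the result by only about 20%, and much of the journey is at low field in both labs. I expect a modest difference at most.

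I'll report about 0.064% polarisation per percentage point of para-hydrogen above 25%. The teaching lab should expect roughly the same value, reaching about 1.6% and 4.8%. Their enhancements will be about 6.7 times larger, roughly 3,400 and 10,000, and they should convert these using their own thermal polarisation of about 0.00048%.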